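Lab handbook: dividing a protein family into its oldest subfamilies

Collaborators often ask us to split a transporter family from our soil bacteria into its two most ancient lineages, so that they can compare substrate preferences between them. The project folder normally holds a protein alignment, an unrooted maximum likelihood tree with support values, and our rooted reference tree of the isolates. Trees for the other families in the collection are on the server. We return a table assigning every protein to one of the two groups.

Branch lengths retain information about a bacterial gene's root even after horizontal transfer has made its topology disagree with the species tree. Our two groups are the two sides of that root, so the whole table depends on placing it well.

1. **Root by minimal ancestor deviation (MAD).** Choose the point giving the smallest root mean square of 2d(a,i)/d(i,j) − 1 over all protein pairs i and j, where a is their ancestor under that rooting and d is summed branch length. We start here because transfer and topological mistakes disturb this criterion little.

2. **Reconcile the rooted tree with the reference and record transfers per leaf.** This tells us whether reconciliation can be trusted to find a root. Write down the costs used, since both they and tree error affect the count.

3. **Keep the MAD root above roughly 0.05 transfers per leaf.** Move the line to 0.1 only for a nearly error-free tree. This decision matters most. Under heavy transfer, even well-tuned parsimony favors roots near the tips, which would give our collaborators a false "ancient lineage" of one or two proteins.

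4. **At or below the line, reroot by parsimony with loss 1, duplication 2 and transfer 5.** Override the default transfer cost of 3, and never reduce it on the grounds that soil bacteria exchange genes freely. Cheaper transfers give poorer roots. Values above 5 have not been evaluated, and the benefit may not extend to event counts or family origins.

5. **Tolerate a small score penalty for a retained MAD root.** A cost a few percent above the minimum is ordinary and does not show that the root is wrong.

6. **Check balance across the widespread families.** Divide the smaller root clade's size by the larger's. The typical value should be near the reference tree's, unless transfers often cross its deepest division. Agreement is reassuring but cannot prove any single root.

7. **Export the two root clades.** State how the root was chosen, and mention any markedly accelerated lineage, because uneven rates can mislead MAD.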